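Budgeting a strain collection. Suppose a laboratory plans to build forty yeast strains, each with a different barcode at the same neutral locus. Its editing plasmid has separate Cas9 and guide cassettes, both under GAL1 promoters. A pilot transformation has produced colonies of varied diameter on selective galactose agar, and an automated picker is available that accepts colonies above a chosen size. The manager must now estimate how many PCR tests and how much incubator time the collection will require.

The budget depends on the edited fraction among the colonies actually picked, so the picking rule must be settled first. A plasmid bearing two GAL1 promoters can undergo recombination between them, and the resulting colonies tend to be large and unedited. Cells with intact plasmids grow more slowly, even when the barcode costs them nothing. A minimum-diameter setting thus concentrates failures and inflates the workload.

Schedule four to five days at 30°C on sparse plates, and select small, isolated colonies, by hand if necessary. Genotype eight to twelve from the pilot with primers external to the donor arms, verifying positives by sequence. Test several large colonies as well, because support for this rule comes from a narrow range of vectors.

With p as the edited fraction of small colonies, the number to screen per strain is n = ln(0.05)/ln(1 − p), rounded upward. If p were 0.6, four per strain, or 160 reactions, would suffice. This gives each strain at least a 95% chance of a positive, so allow for repeating one or two, and revise p as results accumulate.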